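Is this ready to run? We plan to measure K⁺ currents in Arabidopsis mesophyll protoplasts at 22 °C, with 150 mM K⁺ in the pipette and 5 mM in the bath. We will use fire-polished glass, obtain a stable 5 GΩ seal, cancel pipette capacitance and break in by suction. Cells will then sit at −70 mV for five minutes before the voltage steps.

A long wait at a customary voltage is worth checking, because a custom can fail outside the conditions it was made for. Arabidopsis leaf protoplasts offer an example. When they enter whole-cell mode without a gigaseal, negative holding often brings a growing inward current and cell loss, for unknown reasons. Such cells are better kept at 0 mV during settling and between pulses, where the current usually steadies within ten minutes.

That advice concerns cells that open before sealing, however. Yours will have a stable gigaseal before you rupture the patch, which is the textbook setting for a hold near the K⁺ equilibrium potential. Run the plan as written, at −70 mV.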